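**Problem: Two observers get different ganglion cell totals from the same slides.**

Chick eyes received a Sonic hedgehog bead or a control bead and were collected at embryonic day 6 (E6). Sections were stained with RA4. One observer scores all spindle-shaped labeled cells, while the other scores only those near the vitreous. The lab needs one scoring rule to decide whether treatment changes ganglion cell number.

**Cause:** Neither rule identifies ganglion cells. The RA4 antigen, like neurofilament-M, appears temporarily in amacrine, horizontal, bipolar and photoreceptor precursors. Amacrine and horizontal precursors also travel toward the vitreous, so shape and location are both misleading. By E6, RA4 misses most ganglion cell bodies as well.

**Remedy:** Change the stain.

1. Compare embryos of the same Hamburger–Hamilton stage. E6 covers stages 27–31, and labeling shifts considerably over that interval.
2. Take 10 µm sections at one fixed location 50–600 µm from the optic nerve head, because the center matures first.
3. Apply mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI. Mouse anti-Hu C/D (1:100) can substitute for Islet1, but it shows migrating cells better, so never switch within a comparison.
4. Using thin confocal planes, score nuclei that have Islet1 and lack Prox1 at every depth. This leaves out horizontal cells.
5. Exclude cells positive for choline acetyltransferase (ChAT), or cross-check with Brn3a. Cholinergic amacrine cells emerge around E6 and pass the previous step, but lack Brn3a. Do this with Hu C/D too, and at earlier ages if treatment speeds development.
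6. Relabel existing RA4 or neurofilament totals as mixed precursors and young neurons.

**Verification:** In both bead groups, confirm that the chosen marker does not overlap with AP2α and that Islet1 and Hu C/D largely coincide. Neither check replaces step 5, and cholinergic cells lack AP2α.

To pair two mouse antibodies, develop Islet1 at about 1:5,000 with tyramide, then apply the second conventionally. Confirm that the ordinary secondary cannot detect the diluted Islet1 antibody.

**Limits:** These assignments rest on colocalization without lineage tracing. The cholinergic share is unmeasured, so assess it with your own ChAT stain. From E7, Islet1 and Hu C/D lose specificity. Validate Brn3a instead, allowing that it may miss some ganglion cells.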